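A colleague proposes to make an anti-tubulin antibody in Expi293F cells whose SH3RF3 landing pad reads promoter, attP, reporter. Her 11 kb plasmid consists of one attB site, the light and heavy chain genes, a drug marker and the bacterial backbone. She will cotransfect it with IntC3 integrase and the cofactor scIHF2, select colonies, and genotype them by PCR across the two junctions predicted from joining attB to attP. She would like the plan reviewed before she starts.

Order the primers for the two attB-by-attP junctions, as she proposes. These att sites are the DNA elements that the integrase joins, and her predicted map follows correctly from them.

A reviewer might hesitate because a closely related setup defeats this screen. At the same Expi293F pad, with IntC3 and scIHF2, an antibody donor of about 11 kb that carries a second site, attL, alongside attB gives selected, targeted clones that mostly hold the entire plasmid inserted through attL. Primers meant for attB junctions overlook those clones.

Her parts list contains no attL, so her plasmid has no such way in. It opens at attB, and the sequences on either side of that site end up next to the pad promoter and the pad reporter. Each of her reactions should pair a pad primer with a primer in the neighboring donor sequence, with parental DNA as the negative control. Because the whole circle goes in, the finished map includes the backbone.

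The plan is approved as written, and she can transfect.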